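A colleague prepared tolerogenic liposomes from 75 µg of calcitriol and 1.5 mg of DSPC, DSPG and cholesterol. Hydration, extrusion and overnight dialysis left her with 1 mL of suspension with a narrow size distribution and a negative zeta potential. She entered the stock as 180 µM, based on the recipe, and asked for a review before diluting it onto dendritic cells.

Only about one part in fifty of film-loaded calcitriol remains in DSPC and cholesterol liposomes after this processing. Her stock is therefore probably around 4 µM, and making it cationic would not help. She should swap DSPC for unsaturated DOPC, which retains about three fifths. Her particle measurements offer no reassurance, since both formulations give similar readings. Because support for these fractions is limited, she should determine calcitriol in the old and new stocks by reversed-phase HPLC and base her dilutions on those values.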